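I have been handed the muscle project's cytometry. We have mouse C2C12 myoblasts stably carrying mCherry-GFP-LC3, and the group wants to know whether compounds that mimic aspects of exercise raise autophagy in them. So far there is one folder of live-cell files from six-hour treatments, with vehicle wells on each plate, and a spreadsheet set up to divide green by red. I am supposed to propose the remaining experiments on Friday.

Before using that spreadsheet, I need to think about its denominator. Acid switches off GFP when the reporter reaches a lysosome, but the lysosome goes on to digest mCherry. By six hours, red could be down almost as much as green. A compound that drives the whole pathway would then look inactive, while one that only increases delivery would look excellent. So my main decision is to score the colours separately.

That leaves me exposed to nonspecific changes in brightness, and even several percent matters if the real effect is around a fifth. I will make myoblasts expressing mCherry-GFP without LC3 and give them every treatment too.

I can't assume that myoblasts lose red early, since experience elsewhere is mixed. I will starve them, sample around six hours and on either side, and pick an early time when both signals drop beyond replicate noise. If red also gets tested under our compounds and stays steady, per-cell ratios are reasonable. They reduce expression noise, and separate scores haven't been shown to beat them. Everything must be run live, because fixing destroys the lysosomal pH gradient.

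My new sheet needs three calculations. First, F is the treated median divided by the same-plate vehicle median, for each line and colour. Next, R is F(LC3 line)/F(control line). Finally, autolysosome formation is 1 − R(GFP) and degradation is 1 − R(mCherry), with positive meaning activation and negative meaning inhibition.

I will plot one against the other and draw thresholds from vehicle scatter over at least three independent runs. Green loss earns a place on the shortlist. Red loss as well supports complete flux, whereas green alone suggests that degradation is lagging. Shortlisted compounds get a dose series, since the best dose for formation might do nothing for degradation.

For validation, bafilomycin A1 should largely block both losses, and brief proteasome inhibition should not. I will use GFP-Rab7 turnover and LysoTracker in separate cells to find doses that spare general endolysosomal activity, then blot LC3 with and without bafilomycin. Fed and starved cultures each need testing against their own controls, because effects can reverse.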